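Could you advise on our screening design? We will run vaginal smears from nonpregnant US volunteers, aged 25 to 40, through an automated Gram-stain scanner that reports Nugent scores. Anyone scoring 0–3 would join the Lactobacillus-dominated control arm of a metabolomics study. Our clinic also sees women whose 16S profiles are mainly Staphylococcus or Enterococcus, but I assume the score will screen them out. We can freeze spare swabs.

Sequence those swabs before assigning controls. Staphylococcus- and Enterococcus-dominated communities often score 0–3 with conventional reading, although missing lactobacilli should earn four points. Minority lactobacilli could account for this. Your scanner needs its own check, so take one sample per woman across the score range, score it without access to sequencing, and tabulate categories by community, keeping those two genera apart. Where pairs are few, keep reading slides instead of predicting scores. Use the scanner to shortlist volunteers, and admit to the control arm only those whose profiles confirm Lactobacillus dominance.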